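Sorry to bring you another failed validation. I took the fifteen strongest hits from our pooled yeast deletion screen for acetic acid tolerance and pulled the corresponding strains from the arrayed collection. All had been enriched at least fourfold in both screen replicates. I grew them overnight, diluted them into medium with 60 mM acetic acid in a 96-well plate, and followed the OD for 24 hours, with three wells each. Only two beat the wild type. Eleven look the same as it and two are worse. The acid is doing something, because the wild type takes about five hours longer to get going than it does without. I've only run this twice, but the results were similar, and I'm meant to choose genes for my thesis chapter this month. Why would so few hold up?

Most likely your plate assay isn't measuring what the screen selected. Fourfold enrichment over, say, 20 generations needs only about a 7% advantage per generation, which is easily missed in one growth curve. I'd consider these causes in order:

1. The readout is too insensitive. Strains can reach the same final OD despite different fitness, so extract lag and growth rate from your existing curves, relative to each strain without acid if you have that.
2. The stress differs. Undissociated acid does the damage and the pKa is 4.76, so match the screen's pH after adding acid, along with its dose, medium and aeration.
3. The strains or reference differ. Collection strains can be misplaced or carry secondary mutations, and beating the pool average needn't mean beating wild type. Confirm the deletions by PCR and check where neutral deletions ranked in the screen.

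The deciding experiment is to mix each hit 1:1 with a marked wild type and passage under the screen's conditions for the same number of generations, with and without acid. Use three independent cultures, include a neutral deletion such as HO, and follow the ratios by plating or flow cytometry. That should take about two weeks.

Meanwhile, remake your two winners as fresh deletions, since they're your safest thesis candidates, but don't drop the eleven yet.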